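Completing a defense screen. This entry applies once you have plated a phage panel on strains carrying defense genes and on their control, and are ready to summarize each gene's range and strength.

1. Assay every pair in liquid before scoring it, because agreeing plates can all miss reduced phage yield.
2. Infect matched, equally growing cultures with identical doses of 0.001 to 0.01 phage per cell, so that losses compound.
3. Sample after hundredfold control amplification but before its plateau, when inhibited phage can catch up.
4. Titer supernatants on defense-free cells to keep counting unbiased.
5. Average log10(control titer / defense titer) over at least three biological replicates.
6. Compare with plating, since evidence for stronger, more reproducible liquid results covers only one defense family.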